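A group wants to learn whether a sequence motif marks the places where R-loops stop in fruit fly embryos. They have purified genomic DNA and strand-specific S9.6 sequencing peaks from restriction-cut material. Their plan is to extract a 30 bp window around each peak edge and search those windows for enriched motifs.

A motif search inherits its windows from peak edges, and those edges come from wherever the DNA was cut. Restriction-cut material will therefore return restriction sites. To recover biological motifs, cleavage must occur at the junction while the hybrid survives for capture. Mung bean nuclease meets both requirements and removes the displaced strand, whereas S1 can shift boundaries and hence the windows. So digest with 5 U of mung bean nuclease per 100 µl overnight at 37 °C, purify, sonicate, capture and sequence again. Center the windows on read-start pileups, remembering that these average across cells.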